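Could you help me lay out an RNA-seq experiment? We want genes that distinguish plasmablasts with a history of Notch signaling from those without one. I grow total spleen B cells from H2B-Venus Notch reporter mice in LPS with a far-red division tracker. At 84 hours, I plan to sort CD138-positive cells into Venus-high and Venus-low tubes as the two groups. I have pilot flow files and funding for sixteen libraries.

Your gene list could describe plasmablast maturity while being labeled Notch history. More differentiated cells are more often Venus-low, even within one generation. In addition, around half of marginal zone cells begin dim despite strong Hes1 expression, so your supposedly unsignaled tube may contain their descendants.

1. In the pilot files, take one tracker peak and calculate the Venus-low share across increasing CD138 levels. An upward trend means your proposed groups differ in maturity.
2. Define groups before culture instead. Sort follicular cells, dim marginal zone cells and bright marginal zone cells, splitting the latter two at the histogram valley.
3. Assay Hes1, Dtx1, Irf4 and Blimp1 in each. Dim marginal zone founders may already be primed, and the Notch targets have other regulators.
4. Stimulate the groups separately, then collect plasmablasts matched for both generation and CD138 intensity. Five mice would use fifteen libraries, with mouse as a blocking factor.

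Describe the resulting genes as associated with founder type. The reporter evidence is correlative, and attributing those genes to Notch would require perturbing the pathway.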